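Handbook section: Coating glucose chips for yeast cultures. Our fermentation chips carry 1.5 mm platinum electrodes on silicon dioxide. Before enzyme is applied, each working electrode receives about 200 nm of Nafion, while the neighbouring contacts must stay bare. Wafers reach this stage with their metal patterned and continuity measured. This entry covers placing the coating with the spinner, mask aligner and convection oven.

1. Pattern liftoff openings in 15–20 µm of AZ 4620. This choice matters most, because deep wells help isolate each pad during evaporation. Ordinary 2 µm resist looks ample, but 200 nm divided by a solids volume fraction of 0.003 means nearly 70 µm of liquid. Low walls probably stay covered long enough for a connected skin to form, which can pull pads off.

2. Combine one part 5% Nafion with five parts isopropanol. Alcohol can attack resist, but thick resist has tolerated this mixture.

3. Spin for 3–10 seconds at 750–1000 rpm to obtain about 60–420 nm once dry.

4. Bake for 20 minutes at 120 °C to promote bonding.

5. Establish the liftoff solvent, soak and agitation on a coupon, since baking can make resist harder to remove.

6. Profile the coupon's pads for thickness and rims, because wells can hold extra liquid. Count lost and bridged pads. If you find bridges, deposit less Nafion before considering thinner resist.

7. Recheck whenever features shrink, because this recipe rests on a single laboratory's millimetre-scale experience.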